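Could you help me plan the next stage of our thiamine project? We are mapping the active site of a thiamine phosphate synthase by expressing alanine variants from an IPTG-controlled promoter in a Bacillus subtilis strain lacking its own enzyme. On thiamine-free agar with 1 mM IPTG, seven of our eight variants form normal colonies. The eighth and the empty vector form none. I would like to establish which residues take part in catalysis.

The usual practice is to induce fully and dismiss whatever grows, but cells need only traces of thiamine, so an abundant, barely active enzyme may pass. Your seven growers could include catalytic mutants.

1. Wash the cells to limit vitamin carryover, and use vitamin-free ingredients.
2. Plate the wild type and empty vector without thiamine, starting at zero IPTG and working upward. Choose the lowest level at which the wild type grows well and the vector fails. Use zero if it works.
3. Score all eight variants at that level. Alongside, run fully induced plates and thiamine-supplemented viability controls.
4. Treat variants that need full induction as strong catalytic candidates. Keep the eighth too, if thiamine rescues it.
5. If all seven still grow uninduced, try a tighter promoter and recheck the wild type before excluding their residues.
6. Purify the candidates, check their folding, and assay several dilutions beside the wild type.

I am extrapolating from limited evidence in biotin synthesis. Comparing your low and high expression plates will show whether the same masking affects your enzyme.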